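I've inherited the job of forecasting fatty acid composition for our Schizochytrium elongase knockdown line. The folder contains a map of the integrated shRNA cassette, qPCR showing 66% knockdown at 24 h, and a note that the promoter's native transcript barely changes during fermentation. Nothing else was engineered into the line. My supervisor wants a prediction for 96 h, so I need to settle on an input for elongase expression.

These numbers come from young cells, sampled before silencing has had much time to ebb. In this organism it does ebb, even with a level promoter transcript, perhaps because no RNA-dependent RNA polymerase reinforces it. So I shouldn't carry 66% forward. Providing that enzyme buys back about 20% at 96 h, which I'll borrow as my discount. Subtracting 20 points gives 46%, while dividing by 1.2 gives 55%. That's only an inference, so I'll flag it, try drops of 5–35 points, and request late qPCR if my conclusion shifts.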